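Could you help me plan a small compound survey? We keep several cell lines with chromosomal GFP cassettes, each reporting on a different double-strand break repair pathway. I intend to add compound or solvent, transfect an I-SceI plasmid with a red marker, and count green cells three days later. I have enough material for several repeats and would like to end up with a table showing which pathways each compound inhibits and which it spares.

Every well in your design receives the nuclease, so you cannot tell whether a compound produces green cells on its own. Some can, and that added signal can replace the signal lost through inhibition. You would enter "spared" in your table, and neither repeats nor the red marker would expose the mistake.

1. For every compound in every line, run compound and solvent both with and without I-SceI, at matched dose and duration.

2. Read the nuclease-free wells first. Where background is unchanged, use your planned comparison. Where it rises appreciably relative to the induced signal, enter "confounded." Subtraction is only approximate, since the signals may not add.

3. Retest those compounds using non-replicating reporter plasmids linearized in vitro. Separate colors can track homologous recombination (HR), microhomology-mediated end joining (MMEJ), non-homologous end joining (NHEJ), and transfection. For MMEJ, choose 6-base microhomologies recessed 10 bases from the break.

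4. Pretreat for about two hours, transfect, and run flow cytometry at 24 hours. Confirm that the cell cycle has not shifted.

5. Transfect intact reporters in parallel under each treatment to correct for expression effects. Calculate F as positive count times mean intensity for the reporter, divided by that product for the transfection marker. Compare percent repair, 100 × F(cut)/F(intact), between compound and solvent.

6. Check that polymerase theta inhibition lowers MMEJ, and that DNA-PKcs inhibition nearly eliminates NHEJ while raising HR and MMEJ. These controls validate the reporters but say nothing about your compounds' background.

Evidence for this artifact is narrow, and many compounds may need nothing beyond step 2. For those you retest, remember that plasmids lack native chromatin and replication and involve a shorter exposure. They support a claim about chromosomal repair without proving it.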